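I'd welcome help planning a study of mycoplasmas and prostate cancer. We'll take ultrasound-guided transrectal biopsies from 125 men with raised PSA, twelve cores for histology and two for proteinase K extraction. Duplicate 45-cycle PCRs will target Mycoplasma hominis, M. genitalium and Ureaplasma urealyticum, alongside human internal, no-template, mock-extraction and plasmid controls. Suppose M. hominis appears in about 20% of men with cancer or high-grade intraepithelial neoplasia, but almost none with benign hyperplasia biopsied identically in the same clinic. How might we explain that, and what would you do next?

The PCR responds to M. hominis DNA anywhere in the extract, whether it came from prostate cells, urethral secretions or material carried through the rectal wall. If no prostate contained the organism, needle contamination could still give positives, but these should occur at similar rates in both groups, since the men were biopsied identically before diagnosis. Producing 20% against almost none would require much greater rectal carriage in men with neoplasia. That is possible, but nothing here suggests it, and the benign group shows that routine carry-in is low.

Stray amplicon or plasmid could also give a signal over 45 cycles, but should appear in blanks and benign samples processed alongside. Inhibition could hide positives, but the human internal control argues against failure throughout one group.

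The likeliest reading is a real association between M. hominis and prostatic neoplasia. The organism might promote disease through chronic inflammation, colonise already abnormal tissue more readily, or track a shared factor such as sexual history.

Next, sequence the products, quantify the load, and localise the organism by in situ hybridisation in lesions and adjacent tissue. Then confirm the association in transperineal biopsies with paired urine and rectal swabs. Serology on samples stored before diagnosis would help show whether infection came first.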